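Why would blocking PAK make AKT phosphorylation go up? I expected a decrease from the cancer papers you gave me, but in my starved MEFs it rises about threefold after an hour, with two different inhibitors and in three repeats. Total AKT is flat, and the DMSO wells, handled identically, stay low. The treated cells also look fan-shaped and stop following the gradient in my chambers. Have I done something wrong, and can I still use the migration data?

Nothing here suggests a mistake. Two inhibitors, three repeats and clean controls make the rise convincing. My best bet is that inhibited PAK is accumulating on active Rac as a scaffold and driving excess PI3K signalling, probably because autophosphorylation normally releases it. In fibroblasts, that can produce one broad lamellipodium and swamp the gradient. Unrelated inhibitors and kinase-dead PAK can all share this effect. The mechanism is still a model, and phospho-AKT falls in some cancer lines for unknown reasons, so check it in your MEFs.

Stain for cortactin/actin rings, another sign of this response, and measure lamellipodial width in your existing movies. Then deplete PAK1/2, with and without drug. A scaffold effect should be absent with knockdown alone, and knockdown should weaken the drug's effect.

If knockdown reproduces the rise, suspect lost negative feedback on Rac activators or through MEK and ERK. Measure Rac-GTP, blot phospho-AKT, phospho-ERK and phospho-PAK at 0, 5, 15, 30 and 60 minutes, and see whether 100 nM trametinib alone mimics it.

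Yes, you can use the migration data, provided the DMSO cells followed the gradient, but they don't yet show that steering needs PAK catalysis. Report speed, persistence and forward migration index separately, summarised per experiment. Normal speed with a reduced index indicates a steering defect, while barely moving cells tell you little about sensing.

Next compare DMSO, PAK inhibitor, PI3K inhibitor (10 µM LY294002 or 1 µM GDC-0941) and both, added an hour before tracking, in a gradient and in uniform attractant. Check that cotreatment suppresses phospho-AKT while PAK stays inhibited. The test only works if cells still respond to the gradient with PI3K inhibitor alone. Rescue means the response can run without PAK catalysis under those conditions, although persistence may recover without alignment. A remaining defect supports a direct requirement without proving it. Avoid claiming that AKT itself causes the defect, as they could be parallel effects.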